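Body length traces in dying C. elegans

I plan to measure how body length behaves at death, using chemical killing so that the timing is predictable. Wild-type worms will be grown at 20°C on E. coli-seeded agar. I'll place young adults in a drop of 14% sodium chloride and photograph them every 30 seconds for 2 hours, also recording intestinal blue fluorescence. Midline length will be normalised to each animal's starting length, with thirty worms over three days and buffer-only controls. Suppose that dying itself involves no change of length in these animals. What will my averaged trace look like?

A flat trace would require the killing solution itself to leave length unchanged. Sodium chloride at 14% is about 2.4 M, or roughly 4.5 to 5 osmoles per litre, against roughly 0.3 inside a worm. Balancing that fifteenfold difference by water loss alone would remove over 90% of the freely exchangeable water. Salt entry, body solids and the cuticle will limit the collapse, but substantial shrinkage is unavoidable in an animal supported by fluid pressure.

Even a 30% loss of volume gives about 11% shortening if all dimensions shrink equally, and a 60% loss gives about 26%. The real shape change will be uneven, but this suggests roughly 100 to 250 micrometres in a millimetre-long adult, which is easily measured. Water should leave within minutes, probably before death and its blue fluorescence. Buffer-only controls lack this gradient and will stay flat, making the shortening look specific to dying. An oxidant such as peroxide could provoke its own contraction, but none is used here, and osmosis is sufficient.

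Speed also affects normalisation. If starting length comes from the first photograph in salt, some shrinkage will already have occurred, and the fall will be understated. Later, as barriers fail, salt can enter and water can follow, so partial re-lengthening could mimic relaxation after a death contraction.

The averaged trace will most likely fall from 1.0 to roughly 0.7 to 0.9 within the first several to fifteen minutes, then stay low or partly recover, even though dying itself changes nothing. It would chiefly record dehydration. To measure length at death, photograph each worm before treatment, use a method without a large osmotic gradient, such as controlled heat in isotonic buffer, and align individual traces to the onset of blue fluorescence. Recording width and confirming the pattern with a second killing method would help separate death from the treatment's own effects.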